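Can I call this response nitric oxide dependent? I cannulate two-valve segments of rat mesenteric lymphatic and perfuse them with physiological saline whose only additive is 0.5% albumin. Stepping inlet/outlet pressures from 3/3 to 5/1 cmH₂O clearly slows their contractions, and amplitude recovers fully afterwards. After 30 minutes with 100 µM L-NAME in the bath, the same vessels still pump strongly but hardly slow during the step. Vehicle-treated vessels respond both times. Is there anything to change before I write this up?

The usual approach is to compare flow responses before and after L-NAME, and its weakness is that it needs both a response to block and an inhibitor that can work. Segments with three or four valves rarely respond to gradients up to 4 cmH₂O in ordinary albumin saline, probably because their resistance keeps shear low. Adding 1 mM luminal L-arginine usually brings out a response, but it competes with L-NAME and often defeats a 100 µM dose. Blockade then belongs in separate, unsupplemented vessels.

Neither difficulty applies to you. Your segments have two valves, a length that usually responds unaided, and your perfusate contains no arginine. Strong pumping under L-NAME and a repeatable response with vehicle also argue against deterioration.

So go ahead with the ordinary paired analysis. For each vessel, divide frequency during flow by its preceding 3/3 baseline, and compare that ratio before and after the inhibitor. Keep your solutions and dose as they are. You can report that the slowing depends largely on nitric oxide synthesis under these conditions.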